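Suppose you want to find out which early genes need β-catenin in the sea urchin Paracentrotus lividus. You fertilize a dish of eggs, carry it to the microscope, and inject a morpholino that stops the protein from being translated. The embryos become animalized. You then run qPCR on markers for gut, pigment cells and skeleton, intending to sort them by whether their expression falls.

Now, what were those zygotes doing while you carried the dish? They were making β-catenin, and your morpholino cannot take it back. Give them about twenty minutes and the skeletogenic genes will later read much like controls. The embryos animalize anyway, because other lineages need hours of synthesis. You could easily call those genes independent, and you would be wrong. So reverse the order: inject, then fertilize, and compare with siblings blocked later. With that first burst prevented, skeletogenic expression disappears, and you can see the requirement.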